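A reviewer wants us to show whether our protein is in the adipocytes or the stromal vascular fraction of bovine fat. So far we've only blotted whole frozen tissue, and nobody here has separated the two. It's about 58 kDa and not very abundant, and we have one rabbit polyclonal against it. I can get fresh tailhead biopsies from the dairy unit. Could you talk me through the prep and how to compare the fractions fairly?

I would separate the fractions by collagenase digestion and flotation, then blot them beside whole tissue from at least three animals. Practise on one biopsy first, since bovine adipocytes are fragile.

- Collect 3 to 5 g if possible and freeze a piece. Carry the rest in buffer at 37°C and start within an hour, because cold solidifies bovine fat.
- Mince to 1 to 2 mm. Per gram, add 3 mL Krebs-Ringer HEPES containing 5 mM glucose and 1 to 2 mg/mL type I collagenase. Leave out the customary BSA, because washing does not reliably remove it. Residual albumin inflates protein readings and runs close enough to 58 kDa to distort or mimic your band. Shake gently at 37°C for 45 to 60 minutes, stopping early if oil accumulates.
- Filter through 250 µm mesh, allow five minutes for flotation, and collect the adipocytes with a wide-bore plastic pipette.
- Spin the remaining liquid at 500 g for ten minutes to pellet the stromal vascular fraction (SVF), then lyse its red cells.
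- Wash both fractions three times in warm, BSA-free buffer.
- Lyse both in minimal volumes with protease inhibitors and the same final SDS concentration, around 2%. Spin at room temperature, recover the liquid beneath the fat, repeat, and quantify by BCA.

Yield without BSA is uncertain for bovine fat, so digest half your practice biopsy with 2% BSA and compare. If the cells need it, wash thoroughly and probe both fractions for albumin before trusting the band or the loading.

Load 30 to 40 µg per lane and normalise to a total protein stain, since housekeeping proteins differ between fractions. Show separation with perilipin 1 for adipocytes and CD31 or CD45 for SVF, checking bovine reactivity. Put perilipin on a separate blot because it runs near your target. Equal loading shows enrichment, so also record each fraction's protein yield to estimate its overall contribution.

With only one polyclonal, include a BSA-only lane, since the tissue brings its own albumin, and a positive control, ideally cells expressing the bovine protein. If the band disappears from both fractions, suspect proteolysis and shorten the digest. If it remains too faint, qPCR on the fractions provides antibody-independent support, so save some of each for RNA.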